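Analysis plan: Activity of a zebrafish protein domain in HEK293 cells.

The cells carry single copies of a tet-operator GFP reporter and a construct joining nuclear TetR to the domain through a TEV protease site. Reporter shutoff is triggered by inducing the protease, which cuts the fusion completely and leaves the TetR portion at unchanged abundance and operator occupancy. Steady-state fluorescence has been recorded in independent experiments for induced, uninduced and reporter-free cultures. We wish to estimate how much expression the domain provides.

TetR stays on the operators in both conditions, because shutoff works by cutting away the domain. This determines what the lost fluorescence means. When shutoff is achieved with anhydrotetracycline, the complete fusion leaves the DNA, and any transcription caused by TetR disappears too. Since TetR can drive a reporter by itself in Plasmodium berghei, that design requires a separate, matched line lacking the domain. In the present design, any such transcription persists after cleavage and cancels in the subtraction. The usual paired comparison is therefore appropriate, and no additional TetR line will be constructed.

We will apply the same live, single-cell gates to every sample and calculate mean GFP. For each experiment, the domain's contribution will be the uninduced mean minus the induced mean. We will report the average difference with a 95% confidence interval and a paired test, treating the experiment as the unit of replication. Reporter-free cultures will show the level of autofluorescence. A significant decrease upon cleavage will be interpreted as activation by the domain at this reporter in these cells.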